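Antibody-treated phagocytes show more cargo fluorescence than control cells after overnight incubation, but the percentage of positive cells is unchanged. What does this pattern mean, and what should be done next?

Most likely, the same proportion of cells is eating, but each has accumulated more cargo. After an overnight incubation, nearly every capable cell has taken up something, so percent positive saturates and can hide a real difference in rate.

There are three explanations worth separating:

- Increased uptake is the likeliest. Sample at 0.5, 1, 2 and 4 hours with two or three cargo doses. A steeper early rise in fluorescence per cell supports it.
- Surface binding can mimic uptake, particularly if the antibody recognises or clumps the cargo. Include controls on ice or with 5 to 10 µM cytochalasin D. If the difference persists, use a pH-sensitive label or quench external fluorescein with trypan blue.
- Slower digestion also leaves cells brighter. Feed untreated cells for an hour, wash, then add antibody or control and follow signal loss overnight. If you use pHrodo, confirm with a pH-insensitive dye, since greater acidity also raises the signal.

I would start with the short time course plus cytochalasin D, using vehicle, a matched isotype and three independent cell preparations. If your only overnight control was an IgM isotype, check that the increase also holds against vehicle at that time, in case the isotype itself lowered uptake. Report both percent positive and median intensity of live, single, positive cells. If the antibody binds the cargo, an Fc-silent version will test whether ordinary opsonisation explains the increase. Should the results remain ambiguous, confocal stacks with a membrane stain will show whether the cargo is inside.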